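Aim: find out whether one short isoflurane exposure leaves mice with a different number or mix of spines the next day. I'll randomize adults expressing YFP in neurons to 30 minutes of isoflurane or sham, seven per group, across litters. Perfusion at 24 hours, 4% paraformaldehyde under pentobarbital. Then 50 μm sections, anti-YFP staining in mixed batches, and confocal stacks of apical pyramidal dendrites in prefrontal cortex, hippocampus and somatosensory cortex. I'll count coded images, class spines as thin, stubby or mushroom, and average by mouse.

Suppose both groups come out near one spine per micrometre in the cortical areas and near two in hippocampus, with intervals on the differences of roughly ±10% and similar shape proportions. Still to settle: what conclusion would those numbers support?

From a dendrite's point of view, the experiment consists of half an hour of altered activity, nearly a day of ordinary waking and sleep, and then a few minutes of pentobarbital before fixation. Isoflurane clears long before sampling, so any brief retraction or outgrowth has time to reverse. What remains at 24 hours is the state the question asks about.

The terminal procedure deserves a look, because the sham animals also receive an anaesthetic, and spines can respond to ischaemia and cooling during perfusion. To hide a real difference, however, those few minutes would have to selectively erase it or distort both groups severely. Prompt perfusion is unlikely to add or remove many established spines. Densities of about one per micrometre in cortex and two in hippocampus are plausible for confocal counts and give no hint of major loss. Small shape changes from fixation should affect both groups alike.

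A second possibility is that the dendrite gains and loses extra spines in equal numbers, which a fixed section cannot reveal. That would require closely balanced changes that also preserve the shape proportions. Most adult spines persist over a day, so extensive hidden replacement is unlikely. Even if it occurred, the number and mix present the next day would still have been measured correctly. Turnover is a separate question, requiring repeated imaging in living animals.

The numbers would therefore support the straightforward conclusion that a single 30-minute isoflurane exposure produces no detectable change in spine density or shape mix at 24 hours on the sampled apical dendrites in these three regions. The intervals argue against density changes larger than about 10%, or roughly 0.1 spine per micrometre in cortex and 0.2 in hippocampus. Shape proportions should be reported with their own intervals. This is an informative negative result, which leaves open smaller effects, transient changes and altered synaptic strength.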